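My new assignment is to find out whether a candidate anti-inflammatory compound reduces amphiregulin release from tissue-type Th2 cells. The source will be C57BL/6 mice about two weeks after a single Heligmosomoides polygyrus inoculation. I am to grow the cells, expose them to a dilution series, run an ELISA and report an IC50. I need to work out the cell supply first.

An inhibition curve needs a solid signal in the vehicle wells, so everything depends on growing cells that make amphiregulin. My habit would be to polarize with anti-CD3/CD28, IL-4 and anti-IFN-γ. That gives lots of GATA3+ cells with hardly any amphiregulin or ST2, and I could end up fitting a curve to background.

These donors' cells will already be primed. IL-2 and IL-33 are sufficient to bring out the ST2+ tissue-resident-like population, whereas polarization cuts its frequency and number even alongside IL-33. Anti-CD3/CD28 does most of the damage. I don't know whether it silences the response or changes which cells survive and dominate, and I can avoid the loss without knowing.

My plan is as follows.

1. I will purify total CD4+ cells from spleen and mesenteric lymph nodes, keeping each mouse separate as a biological replicate.
2. I will seed 0.5 million cells/mL in complete RPMI 1640 with 10% FBS. No anti-CD3/CD28, IL-4 or anti-IFN-γ goes in.
3. I will grow them for five days with human IL-2 at 100 U/mL and IL-33 at 25 ng/mL.
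4. If the plate layout demands more cells, I will include IL-25 and TSLP at 25 ng/mL each, because only the pair raises yield. That product is less well described, so I will stick to one recipe across all curves.
5. I will check a sample for live GATA3+ST2+FOXP3− cells. Only a little more than half of the IL-4-expressing cells will have ST2, so I will sort on surface ST2 to make the assay input more consistent.
6. I will wash the cells and replate equal numbers in IL-2 and IL-33 with compound or vehicle. I will measure viability alongside amphiregulin so that toxicity doesn't pass for inhibition.

Once the vehicle wells read clearly above the ELISA background, I will run the full series and fit an IC50 for each donor.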